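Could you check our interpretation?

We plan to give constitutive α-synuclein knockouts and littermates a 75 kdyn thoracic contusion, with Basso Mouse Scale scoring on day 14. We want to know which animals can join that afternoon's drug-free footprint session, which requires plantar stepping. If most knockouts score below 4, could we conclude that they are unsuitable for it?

A genotype can change an outward sign without the underlying change that the sign usually implies. In fly wings, excess TOR growth signalling lowers two indicators of the regulator Yorkie without detectably lowering its activity. Likewise, your knockouts can walk poorly despite good axon sparing, probably for want of dopamine drive, which is why studies of protection should rescore them after a D1/D5 agonist.

That may well happen in your cohort, but it misleads only when walking stands in for tissue survival. You need to know about unaided stepping itself, and a mouse that cannot step gives no usable prints, whatever the reason. So yes, score as usual and leave those below 4 out of that session.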